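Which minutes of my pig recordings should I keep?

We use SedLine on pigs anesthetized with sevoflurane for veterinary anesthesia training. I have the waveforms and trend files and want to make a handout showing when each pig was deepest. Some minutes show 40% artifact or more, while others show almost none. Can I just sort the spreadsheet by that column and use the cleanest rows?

Best answer: You might delete the very minutes you want. In dogs, SedLine sometimes labels heavily suppressed EEG as artifact without any movement. Heavy suppression also occurs with low artifact. For unknown reasons, artifact at peak suppression tends to exceed awake levels with sevoflurane but fall below them with isoflurane or propofol.

That evidence is thin and may not apply to pigs, so read your waveforms alongside suppression ratio and muscle activity, including the clean rows. Keep nearly flat stretches with quiet muscles and acceptable impedance as likely suppression, even when flagged.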